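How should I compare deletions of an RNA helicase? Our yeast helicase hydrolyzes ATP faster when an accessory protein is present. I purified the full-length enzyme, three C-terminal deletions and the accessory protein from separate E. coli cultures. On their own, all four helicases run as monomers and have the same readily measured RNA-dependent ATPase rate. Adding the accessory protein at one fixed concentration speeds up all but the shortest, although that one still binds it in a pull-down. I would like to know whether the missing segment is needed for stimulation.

Best answer: Keep your preparations and do an ordinary titration.

Mixing can mislead when an enzyme relies on its partner to prevent aggregation as it is made. A deletion produced alone may then be inactive before the assay begins, and it takes co-expression to judge it fairly. Your shortest helicase, however, is monomeric and has the normal unstimulated rate. It came through production in working order, so you can study its stimulation by mixing.

1. Measure the concentration of each stock, and use equal helicase concentrations throughout. Keep buffer, temperature, RNA and ATP as they were when you saw the difference.
2. Titrate the accessory protein from zero until the rate levels off, or as high as solubility allows. This is the most important step, because a single concentration cannot distinguish weak binding from weak stimulation, and a pull-down says little about affinity.
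3. Run the accessory protein alone at each concentration and subtract its background. Include a catalytically dead helicase to check for contaminating ATPases.
4. Take initial rates and fit v = v0 + (vsat − v0) × P/(K + P). Here v0 is the unstimulated rate, vsat is the plateau, P is free accessory protein and K is the concentration giving half the increase. Use the quadratic binding equation if the helicase concentration is not well below K.
5. If a curve stays flat, measure affinity directly to confirm that your concentrations were saturating.
6. Repeat with independent preparations, and compare K and vsat/v0 across constructs.

A normal plateau with a larger K suggests that the segment helps bind the accessory protein. Little or no increase at saturation means that it is needed for stimulation under these conditions. Your unstimulated rates already show that it is dispensable for basal ATP hydrolysis in vitro.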